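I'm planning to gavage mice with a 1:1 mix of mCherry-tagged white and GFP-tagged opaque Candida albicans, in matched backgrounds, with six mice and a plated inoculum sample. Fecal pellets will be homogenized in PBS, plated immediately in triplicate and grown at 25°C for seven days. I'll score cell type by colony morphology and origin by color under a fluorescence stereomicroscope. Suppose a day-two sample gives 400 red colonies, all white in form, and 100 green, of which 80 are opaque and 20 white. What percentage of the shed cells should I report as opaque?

Each colony reports the state of its founding cell, so the main question is whether plating distorts the proportions. Spontaneous switching at 25°C occurs roughly once per thousand to ten thousand divisions. A wholly white colony from an opaque founder needs a switch at about the first division, so among 100 green colonies you would expect well under one, against 20 observed. Later switches give sectors. Mass conversion at 37°C takes hours, whereas your homogenate cools within minutes, although cells already committed to switching in the mouse will score as white.

Unequal plating efficiency could also matter. If opaque cells formed colonies 10% less efficiently, the true figure would be about 17.5%, and it would take a twofold deficit to reach 28%. Both types normally plate well, seven days allows slow colonies to appear, and your inoculum plates would expose a large intrinsic difference.

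I would report 16% opaque, meaning 80 of 500 colony-forming units. The 20% green figure measures origin, and the 20 green white colonies are best read as descendants of opaque cells that switched in the mouse, provided the green inoculum was essentially all opaque. Separately, you can report that 80% of the recovered opaque-derived population remained opaque.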